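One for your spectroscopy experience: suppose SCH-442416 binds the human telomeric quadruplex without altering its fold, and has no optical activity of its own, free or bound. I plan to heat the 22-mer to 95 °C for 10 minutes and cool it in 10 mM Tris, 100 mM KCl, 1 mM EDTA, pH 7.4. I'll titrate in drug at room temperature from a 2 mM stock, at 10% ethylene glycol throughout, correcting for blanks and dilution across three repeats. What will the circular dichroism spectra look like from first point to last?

I start from what CD titrations were built around: soluble, chiral biopolymers whose signal reports their conformation, in samples that transmit enough light. The annealed 22-mer fits that description. Its signal comes from guanine stacking, so binding shows up only if that stacking changes or the ligand acquires an induced signal, and both are excluded here.

Could ethylene glycol disturb the fold? Concentrated cosolvents can push telomeric DNA towards a parallel structure, but 10% is mild, and 100 mM potassium keeps the quadruplex well folded at room temperature. Because the glycol stays constant, any small effect is already present in the first spectrum and cannot create a trend.

I also wonder about the drug's absorbance, since even an achiral compound consumes light. That would matter as total absorbance approached roughly 2, but at ordinary micromolar concentrations I would expect only extra noise at short wavelengths.

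So I expect the corrected spectra to overlay within noise from first point to last. Each should show the usual potassium hybrid pattern, with a positive peak near 290 nm, a shoulder around 265 to 270 nm and a shallow trough near 240 nm. There will be no new band and no binding curve, even though the drug binds.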